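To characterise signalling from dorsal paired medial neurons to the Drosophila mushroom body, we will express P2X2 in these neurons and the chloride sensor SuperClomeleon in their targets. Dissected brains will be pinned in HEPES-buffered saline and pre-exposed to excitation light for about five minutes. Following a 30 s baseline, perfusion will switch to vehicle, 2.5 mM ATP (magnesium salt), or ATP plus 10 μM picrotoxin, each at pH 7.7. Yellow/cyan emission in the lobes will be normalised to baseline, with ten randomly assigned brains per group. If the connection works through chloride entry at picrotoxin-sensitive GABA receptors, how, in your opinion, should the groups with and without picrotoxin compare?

I start with the sign: chloride quenches SuperClomeleon's yellow acceptor, so chloride entry should lower the yellow/cyan ratio. If I got a misleading result despite a flat vehicle trace, what would I have missed?

My first suspect would be ATP acting independently of P2X2, which vehicle cannot reveal. Acidification also quenches this sensor, but the solutions are all at pH 7.7, and the magnesium salt limits depletion of free divalent ions. Flies also lack native P2X receptors. To mimic the whole predicted pattern, a nonspecific effect would have to be both substantial and sensitive to picrotoxin, which I think is unlikely. Brains lacking P2X2 would provide a direct check.

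I also wonder about picrotoxin arriving together with ATP. DPM neurons might begin releasing GABA before the block is established, and 10 μM may not block every receptor. That could leave an early or residual response, which I might wrongly read as a second mechanism. Still, I would expect it to narrow the difference rather than erase it, and a few minutes of pre-incubation would help.

So, if the connection works as proposed, I expect ATP alone to produce a clear fall in normalised yellow/cyan emission in the lobes. With picrotoxin, the fall should be substantially smaller, with the ratio staying closer to the vehicle trace, though not necessarily matching it. That would support chloride entry through picrotoxin-sensitive receptors downstream of DPM activation.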